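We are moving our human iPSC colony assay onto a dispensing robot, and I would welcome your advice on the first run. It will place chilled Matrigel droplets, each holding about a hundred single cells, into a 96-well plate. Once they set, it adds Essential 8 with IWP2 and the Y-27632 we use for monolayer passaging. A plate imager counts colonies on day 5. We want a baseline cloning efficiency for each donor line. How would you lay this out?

Each colony your imager finds comes from a cell that first survived being alone in the gel and then divided. Early deaths therefore lower the count however well the line can grow. Y-27632 protects monolayers adequately, but in sparse droplets fed albumin-free Essential 8, many cells die despite it.

Make your seeding medium from complete E8 with 1% (w/v) human or bovine serum albumin, filter it, and add 10 µM Y-27632 and 2 µM IWP2. Having albumin and the inhibitor present together matters most, and should give survival on a par with 10% CloneR. Suspend the cells in this, combine 1:1 with Matrigel and dispense. After gelling at 37°C, overlay with the same medium. Drop the albumin at 24 hours, continuing IWP2 and, initially, Y-27632.

The evidence is narrow and not every laboratory sees the gain. Devote the first plate to checking it, giving each donor triplicate wells of inhibitor alone, albumin alone, both, and CloneR. Score 100 × colonies / cells dispensed before fixing your standard medium.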